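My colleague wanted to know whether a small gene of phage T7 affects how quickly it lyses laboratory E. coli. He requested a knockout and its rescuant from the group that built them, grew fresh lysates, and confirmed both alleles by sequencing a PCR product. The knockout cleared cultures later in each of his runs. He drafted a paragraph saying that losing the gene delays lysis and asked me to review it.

The runs show that two lysates differ, but the paragraph assumes that their backgrounds match. However reliable the supplier, plaque purification, passage and mix-ups can separate such a pair by a dozen or more protein-altering mutations, all outside his amplicon.

He should sequence the entire genomes from those lysates and compare their variants against a common reference. If only the knockout distinguishes them, his attribution stands. Otherwise, he should derive a new pair from one clone, sequence it and retest. Until then, he should report the delay and acknowledge that other mutations could explain it.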